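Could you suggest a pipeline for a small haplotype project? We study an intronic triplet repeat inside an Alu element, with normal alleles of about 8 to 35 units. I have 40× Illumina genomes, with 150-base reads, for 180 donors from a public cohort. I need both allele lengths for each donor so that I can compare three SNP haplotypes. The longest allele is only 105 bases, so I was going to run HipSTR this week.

Use those genomes to assign haplotypes and choose donors, but measure the repeat with deep long-read amplicons. Although 105 bases fit within a read, few reads cover them with enough flank to anchor in an Alu. HipSTR and ExpansionHunter can each disagree with amplicons in most carriers of longer normal alleles, though that evidence comes from one locus. HipSTR often reports only the short allele, so your long haplotypes would look too short.

1. Order biorepository DNA for every donor you will compare, including apparently clean homozygotes, who may hide a missed allele.
2. Run long-range PCR from unique flanks and record the gel sizes.
3. Sequence the purified products, aiming for about 3,000 nanopore reads through the repeat per donor. The minimum is unknown.
4. Use one basecalling model throughout, then run TRGT with fixed repeat boundaries.
5. Inspect reads wherever a call conflicts with the gel or haplotype, since PCR can stutter and favor short alleles.
6. Size a subset by capillary fragment analysis before calling counts exact, because depth cannot remove a basecalling offset.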